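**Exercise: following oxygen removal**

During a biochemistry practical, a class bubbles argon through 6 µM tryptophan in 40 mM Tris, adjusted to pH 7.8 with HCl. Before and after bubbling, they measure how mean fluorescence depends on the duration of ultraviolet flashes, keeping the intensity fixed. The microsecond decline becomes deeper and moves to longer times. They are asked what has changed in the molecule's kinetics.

The triplet now lives longer because less oxygen is available to quench it. A competing rise, attributed to slow protonation changes, would complicate this interpretation in unbuffered solution, especially near pH 2. With 40 mM Tris at pH 7.8, protons exchange quickly, so the straightforward reading holds.

Fit both curves normally, allowing for the slower dark states. Multiply the triplet relaxation rate by one minus its fractional amplitude to obtain its decay rate. Thorough oxygen removal should lower that rate roughly eightfold while leaving the build-up rate essentially unchanged.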